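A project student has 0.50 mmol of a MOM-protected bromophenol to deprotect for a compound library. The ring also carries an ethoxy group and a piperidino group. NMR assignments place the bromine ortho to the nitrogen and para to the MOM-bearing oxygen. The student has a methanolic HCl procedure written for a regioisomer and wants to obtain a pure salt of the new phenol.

**1. Why might the borrowed procedure fail?**

Here the hydroxyl and amino groups both favor protonation of the brominated carbon. Chloride is thought to carry off the bromine and form a chlorinating mixture, so both the debrominated arene and the aryl chloride can appear. An isomer's tolerance of HCl does not establish that this arrangement will survive.

**2. What should the student do?**

The key is to change the counterion to bromide, so that any liberated halogen is Br₂ and can rebuild the product. The student should dissolve the free base in 5 mL of dry methanol and make HBr by adding 0.15 mL of acetyl bromide dropwise at −60 °C. Stirring continues for half an hour cold and roughly 12 hours at room temperature. When cleavage is complete, evaporation gives the hydrobromide with no aqueous workup.

**3. How can success be checked?**

The method's scope is largely untested, so a few milligrams should go first. LC-MS should show a 1:1 bromine pair. Measured from its lighter peak, a halogen-free ion 78 units lower reveals debromination, and a 3:1 pair starting 44 units lower reveals chlorination.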